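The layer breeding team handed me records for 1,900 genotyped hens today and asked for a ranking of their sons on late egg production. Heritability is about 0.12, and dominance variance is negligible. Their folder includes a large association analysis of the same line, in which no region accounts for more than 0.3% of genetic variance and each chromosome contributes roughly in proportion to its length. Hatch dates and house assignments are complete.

Most people would start with GBLUP, and I only need to check that its equal treatment of markers costs nothing important here. It can cost accuracy when a trait has around 50 QTL, a few of them large. Tuned random forests can then do somewhat better even without interactions, and a reference set under 2,000 with low heritability works in their favour.

My hens match on numbers and heritability, but the number of loci is what decides it. No region exceeds 0.3% of the genetic variance, and contributions follow chromosome length. That is a polygenic trait. A forest loses accuracy as the signal spreads out like this, while GBLUP keeps it, so I have no reason to set up a model contest.

I will fit hatch and house as fixed effects, with a random animal effect whose covariance comes from the genomic relationships. For routine validation, I will hold out the youngest hens and compare their predictions with adjusted records. After that I will refit with all hens and send the team the cockerel rankings with reliabilities.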